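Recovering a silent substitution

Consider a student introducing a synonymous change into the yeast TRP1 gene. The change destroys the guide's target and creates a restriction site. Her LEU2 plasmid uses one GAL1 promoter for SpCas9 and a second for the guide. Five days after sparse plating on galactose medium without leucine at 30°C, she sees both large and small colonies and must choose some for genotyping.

Such a plate arises because the plasmid can meet two fates. Where it remains whole, Cas9 expression and DNA repair hold growth back. Where its identical promoters recombine, it probably sheds part of the editing system while retaining LEU2, and the colony expands quickly. Choosing the healthiest-looking colonies thus selects against even a silent edit.

The student should restreak about ten small, solitary colonies, noting their sizes first. She should amplify across the site from beyond the donor arms, digest the products, and sequence those that cut cleanly. Her edited fraction p determines future screens: n = ln(0.05)/ln(1 − p), rounded up, finds at least one positive 95% of the time. For p = 0.6, four colonies are enough. After plasmid removal, a sound clone should grow like its parent.

Because experience is limited to closely related plasmids, she should also test several large colonies. Vectors bearing only one GAL1 promoter produce a spread of sizes as well, but there the spread offers no known guide to editing.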